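On a quick read, I'd have taken the K66A mutant of HLA-A2 to be invisible to T cells. The change is meant to spoil recognition of this peptide-displaying protein, yet some T cells still respond, probably because receptors differ in their contacts and a weakened ligand is enough.

Scanner rooms have a similar trap. Lights switched off at the wall can still add radio noise to faint deuterium signals, probably because their power supplies stay live. The proper reference is with the breaker off. In both cases, something gets counted as zero while it is still acting.

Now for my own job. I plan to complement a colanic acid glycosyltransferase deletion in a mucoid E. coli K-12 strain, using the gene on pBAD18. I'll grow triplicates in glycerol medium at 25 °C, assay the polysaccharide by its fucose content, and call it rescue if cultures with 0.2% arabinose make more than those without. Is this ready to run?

I have an unverified zero too. Omitting arabinose is my wall switch, and empty vector would be my breaker. Like the T cell, the pathway may need very little, so leakage from a multicopy plasmid could lift my baseline to wild type.

Neither analogy warns me about the induced flask. With one putative Erwinia glycosyltransferase, leakage alone restores exopolysaccharide, while standard induction holds it at mutant levels for unknown reasons. That's only a suspicion for my gene, but it could make me reject a correct clone.

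So the plan needs changing. I'll grow mutant and wild type, each with empty vector or the gene, at zero and 0.2% arabinose, and harvest at matched growth phase. The uninduced mutant carrying the gene becomes a primary test, and reproducible rescue over empty vector counts as complementation. If inducing the gene lowers production or slows growth in the wild type, I'll treat failed rescue at that dose as uninformative.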